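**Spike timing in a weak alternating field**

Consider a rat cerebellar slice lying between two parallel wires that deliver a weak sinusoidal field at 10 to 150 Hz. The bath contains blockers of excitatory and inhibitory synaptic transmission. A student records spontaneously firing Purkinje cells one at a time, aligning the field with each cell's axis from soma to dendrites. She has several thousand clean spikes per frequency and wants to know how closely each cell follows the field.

The ordinary phase-locking value suits this preparation. It misleads when a neuron fires at two phases half a cycle apart, because opposite phase vectors cancel. That pattern is common downstream of the stimulated cerebellum, probably because Purkinje cells facing different ways are excited on opposite half-cycles and their outputs converge. In such recordings, one also scores the doubled phases and uses the larger value.

Here, however, synaptic transmission is blocked. Each cell responds to its own polarization, with no synaptic drive from differently oriented cells. A weak field depolarizes its soma during one half-cycle and hyperpolarizes it during the other, giving one preferred phase.

Proceed as usual. Assign each of the N spikes its stimulus phase θ, view the histogram, and calculate PLV = |mean(exp(iθ))| at each frequency. For independent spikes, the Rayleigh test reaches the 1% level near 2.1/√N. Since Purkinje cells fire rhythmically, verify that level using cycle lengths unrelated to the stimulus, and allow for the number of frequencies tested. Then plot PLV against frequency for each cell.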